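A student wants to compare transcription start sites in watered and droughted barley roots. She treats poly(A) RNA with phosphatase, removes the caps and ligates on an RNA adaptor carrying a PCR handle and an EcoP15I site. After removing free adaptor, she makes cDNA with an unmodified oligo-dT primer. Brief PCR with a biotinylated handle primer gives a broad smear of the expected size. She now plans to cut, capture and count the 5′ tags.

She can continue with the cDNA she has. The deciding question in such a library is how a molecule acquires its handle.

When the handle comes from a template-switching oligo, an unmodified oligo-dT primer can give byproducts containing its own sequence. Reverse transcriptase may copy the primer to its free 5′ end and then switch, making a false tag that survives capture and PCR. That explanation is untested, but limited evidence favors putting 5′ biotin-TEG on both oligos in those libraries.

Here, the handle was ligated to the RNA beforehand, and the reverse transcription contained no switching oligo. That route to a false tag is absent, so the ordinary primer is appropriate.

She should digest with EcoP15I, capture on streptavidin, ligate the second adaptor, amplify and gel-purify the tag product. After sequencing and mapping, the base next to the RNA adaptor marks each start site. Expression is one million times a gene's tags divided by all mapped tags. No length correction is needed, because each transcript has only one 5′ end.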